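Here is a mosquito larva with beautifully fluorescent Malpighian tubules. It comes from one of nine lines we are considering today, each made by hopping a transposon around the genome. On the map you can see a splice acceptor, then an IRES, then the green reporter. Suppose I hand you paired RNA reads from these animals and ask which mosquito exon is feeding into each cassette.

These reads are copies of RNA that the spliceosome has already edited. It took a mosquito donor and joined it to an acceptor, possibly ours, possibly a cryptic one right before the reporter. In the second case the IRES is thrown away, yet the larva can still shine. Search beside our acceptor and you will miss those messages entirely.

So what must a glowing animal have kept? It must have kept the reporter's coding sequence. Take enough of its first bases to match nothing in the genome, search both strands, and insist that the partner read is specific to that reporter. RACE primers belong inside the reporter for the same reason.

Now read backward. Where the cassette sequence stops, you have your junction. Trim there and map the mosquito piece. Check for an AG on the cassette side and a donor on the host side, then confirm a downstream, properly oriented insertion by flanking PCR.

We know this behavior from just one construct, so compare all nine lines. And if the IRES has vanished, you need to think about reading frames again.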